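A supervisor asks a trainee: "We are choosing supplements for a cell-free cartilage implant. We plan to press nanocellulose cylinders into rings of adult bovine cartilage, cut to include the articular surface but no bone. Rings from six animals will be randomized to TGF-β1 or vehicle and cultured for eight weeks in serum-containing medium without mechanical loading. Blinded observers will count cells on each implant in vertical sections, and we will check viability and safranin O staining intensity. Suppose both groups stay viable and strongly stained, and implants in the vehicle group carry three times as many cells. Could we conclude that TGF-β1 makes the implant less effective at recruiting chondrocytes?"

Randomizing rings from six animals and counting blind would make me trust a consistent threefold difference, and good viability would argue against TGF-β1 simply killing the cells. Serum and the absence of loading limit extrapolation to a joint, but both groups share those conditions. With no bone present, marrow cells cannot be inflating the counts either.

The difficulty is what has to happen before a cell can be counted. Adult chondrocytes are enclosed in dense matrix, so they must first escape from the ring, mainly at cut edges or the articular surface, and only then can they attach to the nanocellulose and multiply. TGF-β1 in the medium acts on the ring as well as on cells at the implant. It promotes matrix synthesis and can restrain matrix breakdown, so it could plausibly keep chondrocytes in place. If vehicle rings released three times as many cells, and both implants captured the same fraction, we would get exactly your result. The higher count might even reflect mild deterioration of the host cartilage.

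Strong safranin O staining seems to argue against that, but it is a coarse measure of bulk proteoglycan. It says little about collagen damage or loosening around the few cells near an edge, and those few could supply the whole implant. Viability does not help here, since a cell can be equally alive whether it stays or leaves.

In the same sections, I would therefore count outgrowth on ring surfaces that never touch the implant. A similar threefold reduction there would point to a general effect on cell release or proliferation, whereas unchanged outgrowth would support something specific to colonizing the implant.

Without that comparison, we could conclude only that fewer cells accumulate on the implant with TGF-β1. Calling that poorer recruitment carries a substantial risk of rejecting a supplement because it preserves the surrounding cartilage.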